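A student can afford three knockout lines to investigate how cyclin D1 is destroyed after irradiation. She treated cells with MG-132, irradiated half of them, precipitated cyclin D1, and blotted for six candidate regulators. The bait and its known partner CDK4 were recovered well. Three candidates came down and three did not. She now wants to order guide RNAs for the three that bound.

**How does such a shortlist arise?** It records binding in proteasome-inhibited cells. Inhibition can weaken one real interaction while improving recovery of the bait and other partners.

**Should she order now?** She should wait, because CDK4 cannot vouch for the missing candidates. How often inhibition hides partners is unknown, but she could discard the regulator she wants.

**What should decide her order?** She should repeat the precipitation soon after irradiation or mock treatment, with and without MG-132, and rank candidates by background-subtracted signal per precipitated bait, keeping those that bind only without the drug.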